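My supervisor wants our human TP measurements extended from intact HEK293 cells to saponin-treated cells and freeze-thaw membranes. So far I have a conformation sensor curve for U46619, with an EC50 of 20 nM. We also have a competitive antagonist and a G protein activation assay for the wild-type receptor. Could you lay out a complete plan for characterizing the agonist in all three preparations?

A sensor curve arises as bound agonist changes receptor shape, without downstream amplification. Its midpoint therefore follows affinity, but prostanoid receptor affinity often drops when the membrane is breached. The cause is unknown, and matching buffers does not prevent it. Doses centred on 20 nM could miss the plateau.

1. Design around an EC50 of 200 to 600 nM in membranes, which is 10 to 30 times your present value, and 100 to 200 nM after saponin. This choice matters most.
2. If you can spare a sample, give it 200 nM and then a saturating dose. Express the first response as a fraction f of the maximum. With a Hill slope of one, estimate EC50 as 200 nM × (1 − f)/f.
3. Run eight half-log concentrations from 6 nM to 20 µM, adjusting for that estimate and for solubility. Include intact cells each day.
4. Verify saturation in every preparation before normalizing. Inspect raw starting signals and amplitudes too, because an already active sensor may stay flat at any dose.
5. Test for altered affinity by comparing exponential washout rates or constructing Schild plots with your antagonist. Look for quicker washout or a lower pA2.
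6. For the G protein assay in permeabilized cells, titrate GTP around 1 µM, subtract the response to GTP alone, and confirm that apyrase eliminates signalling. Scarce GTP can stabilize receptor–G protein complexes and conceal a loss of affinity.
7. State the preparation beside every value you report.

The suggested factors come from a single laboratory, and experience elsewhere is mixed. Use them to pick concentrations, then check them against your own EC50 ratios. Do not carry them over to unrelated GPCRs, some of which do not shift at all.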